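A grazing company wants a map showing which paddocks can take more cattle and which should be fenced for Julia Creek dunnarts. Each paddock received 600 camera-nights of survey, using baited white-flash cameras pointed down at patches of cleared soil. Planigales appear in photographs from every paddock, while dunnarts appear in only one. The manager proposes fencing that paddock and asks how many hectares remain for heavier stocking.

The hectare figure depends on whether the blank paddocks lack dunnarts, so first derive how often an occupied paddock would come up blank.

A photograph requires an animal to be present, approach the station and trigger it. Planigale pictures show that the trigger works, but willingness to approach differs between species. Resident Julia Creek dunnarts can go largely unrecorded by this setup, appearing about a tenth as often per night as in box traps.

1. Let p be the chance that one device detects the target in one night where it lives. Estimate it as independent target events, separated by ten minutes, divided by working trap-nights at occupied sites. Rates for bycatch or relatives cannot substitute.

2. One night fails with probability 1 − p, so n independent nights all fail with probability (1 − p)^n. The chance of at least one detection is therefore P = 1 − (1 − p)^n.

3. Insert a rough camera rate of one event per 2,000 nights. With n = 600, P is about 26%. Roughly three occupied paddocks in four would look empty.

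4. Set P to a desired probability C and take logarithms, giving n = ln(1 − C)/ln(1 − p). Reaching 95% takes about 6,000 camera-nights or 600 box-trap-nights.

5. Recalculate with Poisson confidence limits on the event count, and again with ambiguous images included. Recaptures, patchiness and sparser populations make the answer optimistic, so spread effort over sites and sessions.

These rates rest on limited evidence, and other groups' results are mixed. Check them by alternating both methods in the occupied paddock, removing camera bait during trapping.

Mark the blank paddocks as inconclusive, with P beside each. Resurvey them with box traps, watching that rats are not filling the traps, before counting any of their hectares as available.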